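Cocoa butter with no α crystals detectable by X-ray diffraction can appear rich in them by NMR. The usual fit allows one decay shape per phase. That shape probably describes the other crystals poorly, leaving the α term to collect the remainder. In general, a parameter can end up measuring a model's shortcomings along with the thing it is named after.

**Exercise**

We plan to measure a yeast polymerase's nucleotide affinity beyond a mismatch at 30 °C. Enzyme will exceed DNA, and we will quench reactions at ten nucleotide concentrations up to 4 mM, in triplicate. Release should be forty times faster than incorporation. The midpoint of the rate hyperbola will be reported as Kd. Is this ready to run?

**Solution**

Here too the shape is prescribed. The hyperbola corresponds to the single decay function, and its midpoint to the α term. Any extra acceleration at high nucleotide would raise the midpoint and be misreported as weak binding.

Despite fast release and a smooth fit, a polymerase's midpoint can exceed its net Kd severalfold, even tenfold, possibly because a second nucleotide binds weakly and promotes chemistry. For the yeast enzyme this is only a suspicion, so the plan needs an independent measurement, as the fat needs diffraction. Validate a conformational fluorophore that preserves activity and fidelity, and titrate nucleotide with dideoxy-terminated DNA in excess over enzyme. Check for primer artifacts by stopped-flow with both blocked and extendable DNA, then fit binding and product data jointly. Until then, call the midpoint Km.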